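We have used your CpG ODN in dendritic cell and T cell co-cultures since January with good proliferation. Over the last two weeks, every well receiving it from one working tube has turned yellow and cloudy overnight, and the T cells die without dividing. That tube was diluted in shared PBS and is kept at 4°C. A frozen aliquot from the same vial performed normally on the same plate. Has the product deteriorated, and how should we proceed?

Your working tube is almost certainly contaminated, most likely with bacteria from the shared PBS or from repeated opening. Medium that turns yellow and cloudy overnight indicates microbial growth, whereas degraded CpG would simply stimulate less. The normal result from your frozen aliquot on the same plate shows that the original material is sound.

We recommend the following:

1. Discard the working tube and affected plates as biological waste. Please don't try to rescue the solution with filtration or antibiotics, because endotoxin and other bacterial products would remain and activate your dendritic cells.
2. Take the shared PBS out of use, tell its other users, and replace any reagents made with it. Clean the pipettes, hood and incubator shelf.
3. If you want to confirm the source, first set aside about 20 µl each of the working solution and PBS. Add each to antibiotic-free medium without cells and incubate at 37°C beside a medium-only control for one to three days. Cloudiness or organisms under the microscope confirm contamination. If only the working solution grows, it was probably contaminated during handling.
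4. Prepare a new dilution from a frozen aliquot in the hood, using unopened, sterile, endotoxin-free water or PBS and filter tips. You can resume at your usual concentration without waiting for the sterility check.
5. Store single-use aliquots at -20°C and dilute on the day of use, since some bacteria grow even at 4°C.

Please exclude and repeat the experiments that used this tube over the last two weeks. It is also worth reviewing earlier results back to the date it was prepared, as low-level contamination can raise cytokines and activation markers before any cloudiness appears.

In your next run, include wells that receive the new diluent alone. If those also turn cloudy, check the diluent, medium and serum. If only the fresh CpG wells are affected, send us the lot number and your preparation details so that we can investigate.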